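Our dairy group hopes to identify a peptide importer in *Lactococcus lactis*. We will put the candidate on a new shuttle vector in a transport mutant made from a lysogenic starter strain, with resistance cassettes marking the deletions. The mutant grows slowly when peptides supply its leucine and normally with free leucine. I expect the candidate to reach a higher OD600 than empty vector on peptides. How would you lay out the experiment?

A quick two-strain comparison could credit your gene with peptide uptake when the insert merely relieves harm done by the vector. In the prophage-carrying *E. coli* mutant GR536, empty pBAD30 promotes early lysis, and an unrelated insert can reduce it enough to mimic rescue. That does not establish the same behaviour in *Lactococcus*, but it is a reason to check your new pairing.

1. Grow the mutant with no plasmid, empty vector and an unrelated insert, in both peptide and free-leucine media. Omit antibiotic so that conditions match, and read OD600 about every six minutes.

2. Plot on a linear axis and look for early stalls or dips, which in *E. coli* fall below about 0.25. If the curves match, keep the empty vector and go to step 6.

3. If the empty-vector culture falters more than the others, replace it with the unrelated-insert construct or a vector with its cloning site deleted. This change matters most, although some lysis may remain.

4. Centrifuge samples from around the dip and spot tenfold supernatant dilutions on a soft-agar lawn of a sensitive lactococcal strain. Calculate PFU/mL as plaques × fold dilution / mL spotted. Far more plaques than from the plasmid-free host point to prophage induction. None suggests other toxicity or a phage this lawn cannot detect. Count viable cells too, since high titres can accompany nearly normal growth.

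5. If the cassettes are FRT-flanked, consider excising them with FLP. This greatly reduces lysis in GR536 in iron-restricted medium at 37 °C while leaving the prophage, but verify the benefit in your strain before relying on it.

6. Run the candidate beside the plasmid-free and unrelated-insert controls, ideally adding an inactive version of the candidate.

Claim complementation only for an advantage over these controls that is specific to the peptide medium, and then confirm transport with a peptide uptake assay.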